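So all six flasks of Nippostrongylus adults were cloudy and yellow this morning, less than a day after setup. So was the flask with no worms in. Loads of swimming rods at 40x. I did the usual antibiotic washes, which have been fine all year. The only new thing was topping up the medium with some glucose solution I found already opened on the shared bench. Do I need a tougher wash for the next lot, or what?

No, keep your usual wash. The worm-free flask grew bacteria too, so they came from something shared, and that opened glucose is by far the likeliest source.

Disinfect and discard all the cultures and the topped-up medium. Don't rescue the worms or keep the supernatants, as both will carry bacterial products. Take the glucose off the shared bench, warn anyone using it, and clean the hood and incubator, including the water tray.

To confirm, put about 100 µL of the glucose into a few mL of fresh antibiotic-free medium or LB at 37°C for one to two days, alongside an uninoculated tube. Test your base medium and other supplements the same way. If they all stay clear, look at the flasks, pipettes and water bath.

For the next lot, use unopened medium, fresh antibiotics and your own glucose stock, passed through a 0.22 µm filter and stored in single-use aliquots. Incubate some complete medium for 48 hours before harvesting, so you know it's clean before committing more animals.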